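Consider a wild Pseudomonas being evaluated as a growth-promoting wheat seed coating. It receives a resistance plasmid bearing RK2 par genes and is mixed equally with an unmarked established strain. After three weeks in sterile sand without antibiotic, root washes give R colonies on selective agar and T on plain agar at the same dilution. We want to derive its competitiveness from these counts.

Suppose N cells belong to the isolate and a fraction r retains the plasmid, since par cannot guarantee retention. Then R = rN. For equal competitors, T = 2N, so R/(T−R) = r/(2−r). Half retention therefore mimics a threefold disadvantage.

These counts cannot separate r from N. Measure r by growing the isolate alone on wheat for three weeks, plating nonselectively and patching at least 100 colonies onto antibiotic. If loss occurs, recover N by identifying the mixture's sensitive colonies with strain-specific PCR. Failing that, use N ≈ R/r. The index is N/(T−N).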